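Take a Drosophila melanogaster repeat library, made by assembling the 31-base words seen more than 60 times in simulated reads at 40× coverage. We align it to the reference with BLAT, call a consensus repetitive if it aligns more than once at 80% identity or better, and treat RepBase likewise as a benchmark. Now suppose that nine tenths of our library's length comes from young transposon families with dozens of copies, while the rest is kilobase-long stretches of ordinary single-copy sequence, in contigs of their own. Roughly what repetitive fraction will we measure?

We will measure a repetitive fraction of roughly 90% of the library's length.

The transposon consensuses account for that figure. Young families have had little time to diverge, so their copies are typically well above 90% identical to one another and to their consensus. With dozens of copies in the reference, each consensus should readily give BLAT more than one qualifying alignment, even if some copies are truncated. The single-copy contigs will each align to their own locus and be classed as non-repetitive. Because they are separate contigs, they cannot be counted as repetitive through attachment to a piece of transposon.

We might wonder whether a cutoff as permissive as 80% would find second hits for those contigs and push the result towards 100%. For that to happen, much of the single-copy sequence would need a recognisable relative elsewhere in the genome. Unrelated DNA matches at only about a quarter of positions before gaps are allowed, and 80% identity over any substantial length is far beyond chance in a genome of this size. Very short chance matches do occur, but they do not amount to another copy of a kilobase contig. An occasional contig might share a conserved domain with a paralogue, but ordinary single-copy sequence mostly lacks such close relatives. Even if one tenth of this portion were misclassified, our total would rise by only one percentage point. The cutoff therefore has little influence here, since the transposon copies sit comfortably above it and unrelated sequence sits far below.

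RepBase should also score as mostly repetitive, although its exact value depends on how many of its families have multiple copies in the reference. For our own library, the measurement will reflect its real composition, with about nine tenths of the length called repetitive and one tenth aligning once.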